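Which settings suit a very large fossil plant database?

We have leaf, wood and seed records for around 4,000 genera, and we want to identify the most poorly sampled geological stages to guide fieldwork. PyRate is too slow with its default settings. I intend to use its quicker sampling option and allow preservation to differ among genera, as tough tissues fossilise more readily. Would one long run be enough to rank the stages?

No, and I would change the model too. The quicker option is Gibbs sampling, and pairing it with among-lineage Gamma variation (-mG) can give misleading signs of convergence. A chain may hold steady with high effective sample sizes, yet another replicate gives very different preservation rates. Your ranking could then reflect where one chain got stuck. The problem is known from some large marine datasets, and its frequency in plants is unknown, so check your own runs.

Leave off -mG and run ten replicates, each with a freshly drawn age per collection. Allow at least 10 million iterations, drop the first 10%, and continue until all effective sample sizes are above 200. Compare the replicates within each stage before averaging. Where they diverge strongly, separate chains using identical ages will show whether the sampler or the dating is responsible.

This simpler model should give nearly the same estimates under Gibbs and Metropolis-Hastings, so confirm that on your conifers, say. It does ignore differences in durability among genera. Acknowledge that, and see whether adding -mG under Metropolis-Hastings changes the ranking in smaller groups.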